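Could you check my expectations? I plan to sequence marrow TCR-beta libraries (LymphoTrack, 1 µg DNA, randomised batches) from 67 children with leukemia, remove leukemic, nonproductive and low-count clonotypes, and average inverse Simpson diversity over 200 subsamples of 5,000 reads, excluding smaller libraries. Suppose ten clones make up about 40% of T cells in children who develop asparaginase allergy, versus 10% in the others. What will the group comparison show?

Inverse Simpson diversity is one divided by the sum of squared clone frequencies, so the largest clones dominate it. Ten equal clones at 4% each contribute 0.016 to that sum, whereas ten at 1% contribute 0.001. A diverse background, sampled at 5,000 reads, adds only a few ten-thousandths.

Deeper sequencing in one group would uncover more rare clonotypes, but these barely affect the sum, and you are comparing every library at the same depth. At 5,000 reads, a 4% clone gives about 200 reads and a 1% clone about 50, so both are well measured. Read depth cannot create or hide a difference this large.

The children who develop allergy will show clearly lower diversity, roughly 60 against roughly 700 to 800, assuming similarly sized top clones and a diverse remainder. Uneven clone sizes would lower these values, and individual children will scatter around them, but a gap of about tenfold should be readily detectable among 67 children with a reasonable number in each group.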